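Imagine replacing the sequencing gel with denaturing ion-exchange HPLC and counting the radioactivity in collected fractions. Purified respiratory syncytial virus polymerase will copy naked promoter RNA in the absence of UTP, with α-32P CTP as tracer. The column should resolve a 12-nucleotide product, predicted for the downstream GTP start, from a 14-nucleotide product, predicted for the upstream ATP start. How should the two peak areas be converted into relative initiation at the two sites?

Begin with what enters the column. In this reaction, some downstream RNA attains the upstream length, probably by read-through of the first stop, though possibly by slippage. The evidence comes from one template, but changing the instrument does not remove an overlap in length.

Call the short and long body-label areas S and L. Then L = U + D, where U is upstream signal and D is lengthened downstream signal. Equating L with U assumes that D is zero, when it could be all of L.

A second measurement must therefore identify the 5′ end. Internal nucleotides lose their γ phosphates, so γ-32P GTP marks each downstream chain once. Use about 10 µCi in 50 µl, with 50 µM unlabeled GTP, 1 mM ATP, 1 mM CTP and 2 µM template, without UTP or phosphatase treatment. Obtain S and L under those same conditions, as lowering GTP might shift initiation. Also inject a complete reaction to locate prematurely ended chains and an inactive-enzyme reaction to locate unrelated labeling.

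Let r be the long-to-short ratio of γ counts. It represents long downstream chains per short chain. If the short and long downstream products contain m and n body-labeled positions, respectively, the number of short chains is proportional to S/m. It follows that:

D ≈ r × S × n/m

U ≈ L − r × S × n/m

This subtraction is the first thing to try, but its practical accuracy has not been established.

The same relation sets the sensitivity needed. If the long peak were wholly downstream, r would be about (L/S) × (m/n). Count long enough to detect a small fraction of that signal.

If the long peak then has no γ label, retain its upstream assignment. Divide each body-label area by its product's number of labeled positions, and take the long peak's fraction of the total. If label is present or counting is too insensitive, report that fraction only as an upper bound.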